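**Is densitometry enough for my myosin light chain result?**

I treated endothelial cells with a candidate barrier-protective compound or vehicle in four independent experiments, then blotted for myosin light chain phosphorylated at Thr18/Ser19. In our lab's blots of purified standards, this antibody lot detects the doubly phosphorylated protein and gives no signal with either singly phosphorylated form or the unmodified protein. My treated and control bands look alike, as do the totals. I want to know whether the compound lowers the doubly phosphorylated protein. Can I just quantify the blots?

**Accepted answer**

Yes, ordinary densitometry will answer that.

Adjacent sites cause trouble when an antibody binds both the singly and doubly phosphorylated protein. Molecules that lose one phosphate then stay in the signal, and a steady band can hide opposing changes. That situation calls for capturing the digested peptide and measuring each form by mass spectrometry. Your standards show that this lot sees only the double form, so losing either phosphate removes a molecule from the signal. The band already measures what you are asking about.

1. Run a dilution series of lysate to confirm that your loading is within the linear range for both the phospho and total antibodies. Use unsaturated images.
2. Keep each experiment's vehicle and treated samples on the same membrane, and subtract local background in the same way for every lane.
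3. Divide each phospho signal by the total light chain signal for that sample. Check loading and transfer with a total-protein stain.
4. Within each experiment, divide the treated value by the vehicle value to get a fold change.
5. Take logarithms of the four fold changes, calculate their mean and 95% confidence interval using the t distribution, and convert back. Repeated lanes of one lysate do not count as extra experiments.
6. Include a treatment known to lower the signal, such as a ROCK inhibitor, to show that the assay can detect a fall. If your compound has an established cellular marker, confirm that it changed.

If the interval is narrow and centred near one, report that the compound made no appreciable difference to doubly phosphorylated light chain at this dose and time. If it is wide enough to include a decrease you would care about, you need more independent experiments. Keep the claim to the double form, since that is what your antibody measures.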